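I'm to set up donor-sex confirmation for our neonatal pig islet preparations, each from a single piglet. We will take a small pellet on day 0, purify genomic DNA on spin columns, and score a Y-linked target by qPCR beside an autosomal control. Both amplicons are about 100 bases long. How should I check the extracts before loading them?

Fresh islets, a quick bench reading and then qPCR make an uneasy combination, since an easy reading can look healthy while the template is in pieces. Day 0 RNA should be presumed badly degraded, probably by acinar RNase, and Qubit RNA IQ can pass it even though it amplifies late. For expression work I would want electrophoresis first.

But that trouble needs an RNA template. Mine is genomic DNA, which pancreatic RNase doesn't cut, and there is no reverse transcription or RNA score anywhere in the job. Every transcript in the pellet could be destroyed without affecting whether a Y chromosome is there.

Ordinary DNA checks will do. I'll measure concentration with a double-stranded DNA dye, load about 10 ng per well, and include known male, known female and no-template controls. I'll call the sex wherever the autosomal target amplifies normally.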